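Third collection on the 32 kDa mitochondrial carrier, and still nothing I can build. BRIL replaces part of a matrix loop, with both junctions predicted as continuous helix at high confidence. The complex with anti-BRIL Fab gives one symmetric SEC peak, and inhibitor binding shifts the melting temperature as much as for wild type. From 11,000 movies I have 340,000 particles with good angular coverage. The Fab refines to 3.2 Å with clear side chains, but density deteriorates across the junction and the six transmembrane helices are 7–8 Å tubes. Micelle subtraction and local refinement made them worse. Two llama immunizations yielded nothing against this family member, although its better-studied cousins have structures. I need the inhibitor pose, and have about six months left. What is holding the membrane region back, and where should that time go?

Most likely the BRIL is hinging relative to the carrier. The Fab drives alignment, so the helices blur, and subtraction leaves too little protein to align on its own. A confident helix prediction does not establish stiffness, and neither SEC nor melting temperature tests it. I would stop collecting on this construct.

Give the existing data one week. Run 3D variability analysis and classification without alignment on the carrier (try T values of 20–60), then refine promising classes unsubtracted with tight angular priors. A carrier swinging as one body confirms the hinge. Helices rearranging internally would suggest mixed states, calling for more inhibitor. Rescue is possible, but I would start cloning now.

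My main bet would be to drop BRIL and graft in UCP1's loop between helices 4 and 5, whose published nanobody can then bind without a hinging junction. Transfer to your carrier is uncertain, so check that your loop is similar in length, poorly conserved, functionally dispensable and away from the pocket. Superpose the UCP1 complex and swap the whole segment, about 20 residues, crossing over where backbones agree, in register and without linkers. Match nearby supporting residues to UCP1 too.

Make six to ten chimeras and screen for binding by fluorescence SEC. Require unchanged inhibitor affinity and, ideally, transport. Give the nanobody the Fab-contacting framework residues of TC-Nb4, add NabFab and its elbow-stiffening nanobody, and confirm all four components coelute. Pro-macrobody or Legobody are alternatives.

In parallel, start a sybody or yeast display selection against the inhibitor-bound wild type, ideally with an experienced lab. This bypasses immune tolerance and keeps the inhibitor present throughout. Make it the main route if no epitope transfers. A few BRIL variants with shorter or shifted junctions are a cheap backup, but could hinge again.

Allow two months for constructs, then screen the best three with 1,000–2,000 movies each, keeping cardiolipin and saturating inhibitor present. Commit to a full collection by month four only if 2D classes show helices within the micelle, since the pose will need roughly 3 Å locally. Check the overall conformation against your BRIL map, and don't interpret the grafted loop as native. If no construct passes, fall back on docking tested by pocket mutations, reported as a model.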